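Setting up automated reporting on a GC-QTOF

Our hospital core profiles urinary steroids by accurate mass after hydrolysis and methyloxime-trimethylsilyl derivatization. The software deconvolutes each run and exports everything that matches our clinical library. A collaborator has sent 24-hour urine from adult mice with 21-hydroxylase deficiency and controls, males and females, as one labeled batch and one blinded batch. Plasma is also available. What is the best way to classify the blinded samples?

Your export keeps only matches to a human library, and these samples come from mice. That filter can discard the peak you need. With no CYP17A1 in the adult adrenal, affected mice build up progesterone instead of 17-hydroxyprogesterone. They then hydroxylate it extensively, so even the 17-deoxy versions of your clinical markers carry too few hydroxyls. Look for tetrahydroprogesterone with three additional hydroxyl groups, which is elevated in mutants of both sexes. Fragmentation points to position 16, with 6 and 11 as the likely others.

1. Turn off the library filter and process the labeled batch as full scans. Compare affected and control animals separately for males and females.
2. Find features enriched in mutants that fit a parent of nominal mass 366. One ketone adds 29 and four hydroxyls add 72 each, making the derivative 683. Start with the predicted fragments at m/z 652 and 562, and confirm that they occur.
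3. Compare the candidate's whole spectrum and retention index with your tetrahydrocortisol standard. They share an elemental formula, so accurate mass cannot tell the parents apart.
4. Create a library entry with quantifier and qualifier ions taken from the measured spectrum. Until an authentic standard confirms it, label the identity tentative and the concentrations semiquantitative.
5. Fix male and female thresholds using the labeled batch.
6. Classify the blinded batch, then obtain the genotypes and check your calls against them and against plasma progesterone.

Do not let the software flag absent tetrahydrocorticosterone as disease. It is undetectable in males whatever their genotype, so healthy males would be flagged. A low value adds support in females only.

The marker rests on a single C57BL/6 line at one adult age, and its stereochemistry and diagnostic accuracy are unsettled. Simpler progesterone metabolites may also prove useful. Repeat the unfiltered comparison whenever the strain, age or mutation changes.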